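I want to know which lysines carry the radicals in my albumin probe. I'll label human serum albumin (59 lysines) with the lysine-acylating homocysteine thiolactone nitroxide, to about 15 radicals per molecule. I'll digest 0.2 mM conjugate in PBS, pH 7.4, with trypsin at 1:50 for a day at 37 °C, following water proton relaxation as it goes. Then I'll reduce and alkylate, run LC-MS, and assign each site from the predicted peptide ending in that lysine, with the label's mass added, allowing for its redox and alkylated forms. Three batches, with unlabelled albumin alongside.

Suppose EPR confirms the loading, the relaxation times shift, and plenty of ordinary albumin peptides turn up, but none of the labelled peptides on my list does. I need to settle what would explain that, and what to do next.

Let's count the cleavage sites first. With 15 of 59 lysines labelled, we still have about 44 free lysines and 24 arginines. Our albumin is roughly 13 mg/ml, so we have about 0.27 mg/ml trypsin, or 11 µM. That means only about 1,200 potential cuts per enzyme over a day. Folded, disulfide-bonded albumin may digest incompletely, but the plentiful ordinary peptides argue against a general blockade. The relaxation shift fits fragmentation too, although it cannot tell us where the cuts fall.

Now let's look at one labelled site. Trypsin recognises lysine by its positively charged side chain, which fits into a narrow pocket containing aspartate. Acylation removes that charge and adds a bulky group, so cleavage there becomes negligible. Yet every peptide on our list requires a cut at exactly that lysine. Molecules unlabelled at that position give the ordinary peptide, while labelled ones give a longer peptide extending to the next cleavable lysine or arginine. With roughly a quarter of the lysines modified, some will span two or more labels.

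Could the labelled material simply be lost? We have about 3 mM label, whose thiols can form disulfides, but we reduce afterwards and allow for the redox and alkylated forms. The amide attachment should survive. Dispersal over sites and poor ionisation could hide some peptides, but are unlikely to hide them all.

So the likeliest explanation is that we listed peptides that trypsin does not make. We should first search the existing data again with the label as a variable modification on internal lysines, allowing three or four missed cleavages, multiple labels and higher charge states. We then locate each site by MS/MS and confirm its absence from unlabelled albumin. If coverage is poor, we denature, reduce and alkylate before digestion, and add a separate Glu-C or chymotrypsin digest.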